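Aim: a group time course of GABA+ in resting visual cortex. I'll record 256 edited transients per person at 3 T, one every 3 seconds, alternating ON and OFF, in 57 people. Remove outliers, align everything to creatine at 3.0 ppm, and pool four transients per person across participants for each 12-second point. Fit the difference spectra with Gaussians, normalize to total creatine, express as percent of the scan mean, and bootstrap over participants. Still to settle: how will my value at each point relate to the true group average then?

Four transients per person means only two ON/OFF pairs, far too few to fit GABA+ in an individual. But the spectrum I fit is the pooled one, which contains 4 × 57 = 228 transients, or 114 pairs, less a few outliers. That is close to the 256 in a normal single-person scan. Signal-to-noise scales with the square root of the count, so I should have roughly 94% of that scan's value, which is ample for a Gaussian fit.

Aligning to creatine lets the peaks add coherently across people. Differences in linewidth will affect the pooled peak shape slightly, but much the same people contribute at every point, so this is nearly constant and largely cancels when I express values as a percentage of the scan mean. The same holds for stable differences in individual GABA+ levels.

Each point should therefore be an approximately unbiased estimate of the group's GABA+/creatine during those 12 seconds, relative to its scan mean, with somewhat more weight given to people with stronger signals. It will scatter around the true value about as much as one ordinary GABA+ measurement does, roughly 5–10%, and the participant bootstrap will estimate that uncertainty. Small changes will be easier to see across several points than between neighbours.

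The pooling is adequate, and I will get a valid group time course at 12-second resolution.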